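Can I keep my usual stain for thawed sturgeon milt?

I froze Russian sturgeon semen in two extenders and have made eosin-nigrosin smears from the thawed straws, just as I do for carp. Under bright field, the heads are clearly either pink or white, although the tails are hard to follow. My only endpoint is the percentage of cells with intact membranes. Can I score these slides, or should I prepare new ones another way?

Rejecting these slides would mistake a problem with measuring size for a problem with scoring dye uptake. Plain eosin and Diff-Quik can swell Russian sturgeon sperm heads, and exposures short enough to avoid that give poor visibility. This matters when someone wants head shape or head and tail dimensions, for which Spermac is the better stain.

Your only endpoint, however, is membrane integrity. You are asking whether dye entered each head, so no length or width goes into the result, and you do not need to find the tail tip. Eosin-nigrosin remains suitable for that job.

Score the slides as usual. Move through the fields systematically, preferably without knowing the extender, and count a fixed number of cells, such as 200 per smear. Count white heads as intact and pink or partly pink heads as damaged. The percentage intact is 100 × white heads / all heads counted. Keep staining time consistent for any further straws, and compare the extenders with the male as your unit of replication.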